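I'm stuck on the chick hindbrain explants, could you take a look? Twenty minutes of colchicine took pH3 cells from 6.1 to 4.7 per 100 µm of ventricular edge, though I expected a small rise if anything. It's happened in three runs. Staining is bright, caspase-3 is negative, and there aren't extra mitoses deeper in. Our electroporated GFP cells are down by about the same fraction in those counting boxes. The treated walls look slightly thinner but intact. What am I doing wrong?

Probably nothing. My bet is that the tissue has spread as it lost the microtubules that keep progenitors tall and narrow, leaving fewer cells per 100 µm. That fits the thinner walls and matching GFP drop, and twenty minutes allows little mitotic accumulation. Spreading may not happen in every preparation, so check yours.

1. Recalculate your existing counts as pH3 per total ventricular zone nuclei, or against GFP as a quick check. If the difference vanishes, it is dilution.
2. Measure the full ventricular length and total pH3 count between landmarks. A longer edge with similar totals supports spreading. Imaging the same explants before and after treatment, alongside vehicle, would confirm it. Multiply treated density by the ratio of treated to control length before inferring effects on mitosis or nuclear migration. A ratio of 1.3 would explain your whole drop.
3. If dimensions are unchanged, check section angle, thickness and axial level, since oblique control sections inflate wall thickness and can distort counts.

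For a clear rise, try 60 to 120 minutes and report the percentage of nuclei that are pH3-positive.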